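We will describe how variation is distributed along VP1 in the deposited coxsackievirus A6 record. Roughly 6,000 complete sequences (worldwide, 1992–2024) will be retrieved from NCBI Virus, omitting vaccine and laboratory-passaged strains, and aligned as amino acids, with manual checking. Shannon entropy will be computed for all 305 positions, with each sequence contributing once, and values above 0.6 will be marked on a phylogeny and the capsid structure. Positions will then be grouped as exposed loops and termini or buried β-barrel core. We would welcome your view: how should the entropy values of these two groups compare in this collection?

Exposed loops and termini should have higher mean entropy and contain most positions above 0.6, while the buried β-barrel should sit near zero. Core substitutions tend to disrupt packing and assembly, whereas loops and termini tolerate more change, and surface residues also face antibody selection. Many loop positions will still be conserved, so expect scattered peaks.

Heavy sequencing of related outbreak strains will affect peak heights and which sites cross 0.6. It is unlikely to reverse the comparison, because both groups come from the same sequences and every lineage faces the same core constraints. Since your aim is to describe the deposited record, counting each sequence once is appropriate.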